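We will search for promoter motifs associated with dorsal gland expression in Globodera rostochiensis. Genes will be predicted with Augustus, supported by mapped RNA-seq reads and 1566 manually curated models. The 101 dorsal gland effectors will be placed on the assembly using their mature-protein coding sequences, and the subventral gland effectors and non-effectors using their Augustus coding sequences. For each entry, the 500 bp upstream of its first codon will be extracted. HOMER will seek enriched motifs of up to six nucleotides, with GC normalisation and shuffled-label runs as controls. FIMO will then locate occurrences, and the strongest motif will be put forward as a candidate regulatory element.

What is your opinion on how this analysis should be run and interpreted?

The gene sets are anchored at different landmarks. A mature-protein sequence begins after the signal peptide, whereas an Augustus coding sequence begins at the start codon. Only the dorsal gland windows will therefore contain roughly 60–75 bases of signal peptide sequence, plus any intervening introns, which could displace much of the promoter. Hydrophobic codons and splice signals could readily supply the top six-base motif. GC normalisation won't remove this difference, and shuffling labels will make it look significant.

As planned, the strongest motif could not be read as regulatory. Map the 101 effectors to complete gene models, extract every window upstream of the initiating ATG, and then run HOMER and FIMO.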